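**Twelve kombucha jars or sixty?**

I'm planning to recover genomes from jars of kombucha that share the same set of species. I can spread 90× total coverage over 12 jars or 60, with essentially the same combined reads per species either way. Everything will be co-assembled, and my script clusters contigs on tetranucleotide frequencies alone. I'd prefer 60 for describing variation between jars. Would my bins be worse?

A co-assembly builds contigs from all the jars' reads together, and each contig then offers two kinds of information. Its sequence gives its composition, while mapping reads back gives its coverage in each jar.

The split matters for programs that use the second kind. In simulated communities, CONCOCT, MaxBin and MetaBAT bin less accurately when the same sequencing effort goes into many thin samples. Reports vary from lab to lab, so users of those programs should simulate their budget, then consider fewer, deeper samples or a multinomial count mixture.

Your script, however, reads only tetranucleotide frequencies. Those depend on the assembled sequence, and the assembler gets essentially the same pool under either plan. Whether a read carried one of 12 barcodes or one of 60 never enters the clustering. Dropping from 7.5× to 1.5× per jar therefore gives you no reason to expect worse bins or to change software.

Sequence all 60 jars, run your script, and check completeness and contamination as you normally would.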